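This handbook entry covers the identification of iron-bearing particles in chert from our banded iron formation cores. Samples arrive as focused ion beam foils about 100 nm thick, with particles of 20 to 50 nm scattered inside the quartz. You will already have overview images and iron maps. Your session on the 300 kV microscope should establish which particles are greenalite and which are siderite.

Indexing your first pattern can assign a particle spacings it does not have. Quartz dominates, and double diffraction adds spots that survive subtraction of the quartz reflections. Quartz amorphizes faster than either mineral, so let the beam remove its pattern.

1. Finish texture imaging, quartz calibration and any defocused valence measurements first, because irradiation is irreversible.
2. Practice on an expendable particle, because no dose thresholds have been measured. If it fades as fast as quartz, use low-dose nanobeam diffraction on particles spanning the foil.
3. Save a starting pattern for comparison.
4. Irradiate the entire selected area at imaging intensity, condensing gradually if nothing changes. Avoid full focus, which can damage greenalite.
5. Stop when a halo near 4 Å replaces the quartz spots. This matters most, because their double diffraction disappears with them.
6. Compare patterns before tilting. Mineral spots should stay put, while new ones at 2.97 and 2.53 Å suggest decomposition to magnetite.
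7. Record and index several particles. Edge-on greenalite must show both 7.2 Å and roughly 23 Å, because related silicates share the first spacing. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å.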